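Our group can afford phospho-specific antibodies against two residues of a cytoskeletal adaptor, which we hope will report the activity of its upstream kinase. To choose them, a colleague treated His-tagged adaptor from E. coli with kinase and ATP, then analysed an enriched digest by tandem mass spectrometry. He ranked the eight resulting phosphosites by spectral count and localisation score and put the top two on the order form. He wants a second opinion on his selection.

The order should wait, because nothing yet connects either residue to the kinase. A substrate made in bacteria can give convincing phosphopeptide spectra when no kinase has been added. Such sites may make up something like half of a list, and they can score as well as true targets. An antibody against one could be useless as a reporter. Not every laboratory sees this, so he should find out whether his batch is affected.

The decisive addition is a replicated comparison. He should split one batch of adaptor into three or more reactions with ATP alone and as many with ATP plus kinase. Each gets the same β-casein spike before digestion, followed by identical enrichment, acquisition and searching. Blanks between injections will limit carryover.

He should then tally detections per residue and condition, merging overlapping peptides. A lone clean control is weak evidence, since a background site seen in half of runs is missed by that control half the time. Next he should integrate every phosphopeptide's peak in all runs, whether or not the software identified it there, divide by the spike signal, and ask whether the increase with kinase clearly exceeds the variation among replicates.

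Residues found consistently with kinase and absent without it go on the shortlist. Those also found in controls qualify only once the increase is quantitatively confirmed. Unchanged residues come off. The control data should accompany every candidate, and poorly covered regions need separate testing in case a good candidate was overlooked.

Before paying, he should see whether alanine substitution at each finalist lowers incorporation from radiolabelled ATP, with adaptor-only and kinase-only lanes alongside. An inactive kinase preparation will expose contaminating activity, and an ATP-free sample will reveal pre-existing phosphate.

Finally, spectral counts do not establish a preferred site, which takes occupancy measurements. Using either antibody as a cellular reporter will also require evidence from cells.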